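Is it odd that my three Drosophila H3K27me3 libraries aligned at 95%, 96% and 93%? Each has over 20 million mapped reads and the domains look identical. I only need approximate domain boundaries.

No, that isn't odd. Alignment rates of 93 to 96% are very good for Drosophila ChIP-seq, and a three point spread is ordinary variation between libraries. Over 20 million mapped reads each is ample for approximate boundaries, and the matching domains are good evidence of reproducibility, so go ahead and call them.

1. Filter all three the same way, removing duplicates, reads below about MAPQ 20 and blacklisted regions for your genome build.
2. Run MACS2 on each with --broad --broad-cutoff 0.1 -g dm, using input as the control if you have it. Add -f BAMPE for paired-end reads.
3. Merge calls lying within about 2 to 3 kb of each other, since broad domains often come out in pieces, and keep regions supported by at least two libraries.
4. View the calls over coverage tracks in 500 bp or 1 kb bins. The Antennapedia and bithorax complexes are handy references, as they form large H3K27me3 domains in most samples.

If MACS2 still splits obvious domains, epic2 is a good alternative because it is designed for diffuse marks. If you only care about a few loci, reading the edges from a pooled coverage track is enough. Report boundaries to the nearest kilobase or two, as the signal often tapers at the edges.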